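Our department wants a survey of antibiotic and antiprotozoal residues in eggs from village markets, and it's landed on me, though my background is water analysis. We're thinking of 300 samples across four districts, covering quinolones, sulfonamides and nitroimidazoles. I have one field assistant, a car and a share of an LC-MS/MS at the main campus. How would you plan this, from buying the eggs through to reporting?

I'd buy 75 samples per district and run one multiclass method, getting that working before any main sampling. Allow about eight months.

1. Define the question. Three hundred independent samples estimate a 10% prevalence to about ±3.5 percentage points, but each district only to ±7, and clustering by market widens both.
2. Randomly select five markets per district and 15 vendors per market, or more markets if they're small. Buy six eggs from one source as each sample, as an ordinary customer, recording date, location and supplier. Split visits across seasons if you can.
3. Transport them cool, homogenise on the day they arrive and freeze two portions at -20 °C in the dark. Don't let them queue in a fridge, where metronidazole and its hydroxy metabolite can fall by more than half in a month, turning low positives negative. Both keep for a month frozen, but check longer storage and the other drugs by reassaying stored portions, ideally of positive eggs. Pooling dilutes a single contaminated egg, so state that results describe composites.
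4. Include enrofloxacin, ciprofloxacin, locally sold sulfonamides, metronidazole, dimetridazole, ronidazole and the nitroimidazole hydroxy metabolites, which can exceed the parents. Ask veterinary shops what sells.
5. Add labelled standards to 2 g of egg, extract with 8 mL of acetonitrile containing 1% formic acid, salt out, centrifuge and defat with hexane. Evaporate gently at 40 °C and reconstitute in mostly aqueous solvent. Use C18, positive electrospray and two transitions each.
6. Validate at three levels with six replicates on three days, aiming for about 1 µg/kg or lower for nitroimidazoles and 10 for the rest. Egg suppresses ionisation far more than most waters, so calibrate in blank egg.
7. Book about 15 batches of 20 samples, each with blanks, spikes and a duplicate. Confirm positives from the second portion.
8. Report prevalence with cluster-adjusted confidence intervals, concentrations, reporting limits and storage times and temperatures, keeping vendors anonymous. Results describe eggs as sold, since residues may have fallen since laying. Check national rules, as many of these drugs aren't permitted in layers, and agree beforehand who hears about positives.

If instrument time is scarce, screen by ELISA and confirm positives plus a tenth of negatives. Either way, pilot 20 samples first and secure a freezer with backup power.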